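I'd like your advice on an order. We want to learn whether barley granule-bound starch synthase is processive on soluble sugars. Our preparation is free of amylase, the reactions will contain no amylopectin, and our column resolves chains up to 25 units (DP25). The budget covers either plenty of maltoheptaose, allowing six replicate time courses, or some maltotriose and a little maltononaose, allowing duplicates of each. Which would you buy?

Most people would worry first about hydrolysis scrambling the lengths, but your amylase-free preparation takes care of that. My concern is letting one starting material speak for everything made from it. If reactivity changes along a series, the product pattern reflects those changes as well as the mechanism, and the two are easily confused.

With maltoheptaose, the very first product is a better substrate than the one you supplied. Released DP8 would be extended unexpectedly often, and all six replicates would encourage you to credit that to an enzyme holding on to its chain.

Buy the pair. For reasons still unknown, this enzyme looks distributive on short chains, lets DP7 build up, and appears processive from about DP8, where activity nearly triples. DP7 sits on the boundary, whereas DP3 and DP9 lie on either side.

Start each at 5 mM with 7.5 mM ADP-glucose. At 1 mg/mL enzyme, allow roughly an hour for the long acceptor and six for the short one, sampling early and discarding points after donor depletion. Reserve a little money for rate measurements on the intervening lengths, and use those rates to simulate distributive growth for both reactions. Support for processivity would be an excess tail while DP9 still exceeds DP10, with a multiple-addition fraction that stays above zero when extrapolated to zero conversion.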